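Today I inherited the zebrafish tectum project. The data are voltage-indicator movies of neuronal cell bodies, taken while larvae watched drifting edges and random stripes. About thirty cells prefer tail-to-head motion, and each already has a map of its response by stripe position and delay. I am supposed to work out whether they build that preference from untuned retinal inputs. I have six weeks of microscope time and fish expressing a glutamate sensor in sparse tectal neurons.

An optical somatic recording pools inputs just as an electrode does. I could see staggered delays yet miss graded sizes, orientations or surrounds, which can be nearly as effective. That is only a modeling prediction, so my six weeks should test it at single glutamate sites. I'll confirm that each is untuned, map it in space and time with stripes at several angles, and relate its properties to its position. If their sum predicts fresh motion trials, I'll make each property uniform in turn and see which loss weakens tuning.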